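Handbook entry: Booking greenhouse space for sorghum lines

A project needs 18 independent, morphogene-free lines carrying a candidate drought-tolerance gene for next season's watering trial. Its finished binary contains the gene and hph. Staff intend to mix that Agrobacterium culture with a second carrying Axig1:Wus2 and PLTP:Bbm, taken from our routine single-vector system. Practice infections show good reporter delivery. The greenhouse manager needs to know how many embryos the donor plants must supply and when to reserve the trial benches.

1. **Replace the morphogene vector before booking anything.** Obtain one with maize PLTP driving both Wus2 and Bbm. The desired cells receive only the trait and depend on WUS protein from neighbours. Weak Axig1 expression serves the cell making the protein, but may produce no lines in a mixture, however many donors are grown. PLTP on Bbm alone appears insufficient. Direct evidence is limited, so compare both vectors on a split batch if confirmation matters.

2. **Calculate the supply.** Divide the required events by the usable events per embryo. A starting rate of 0.10 gives 18 / 0.10 = 180 embryos. Double this to 360 to cover batch variation and poor expression.

3. **Prepare the cultures.** Use thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. Adjust each to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet. Mix nine parts trait to one part morphogene, so that trait-only cells predominate.

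4. **Infect 1.5–2 mm embryos for five minutes.** Include each culture alone to show what it does unaided. Co-cultivate for seven days in darkness at 24°C, then rest for seven days.

5. **Mature on 20 mg/L hygromycin until shoots form.** This selects for the trait construct. Root without selection.

6. **Test by PCR for trait, marker and morphogenes.** Discard escapes, which can make up a fifth of regenerants, and morphogene carriers, expected among a third to a half of trait-positive plants.

7. **Establish independence.** Compare plants from the same embryo by adaptor-ligation PCR of T-DNA junctions, using wild type to identify background bands. Counting plants can inflate the line total more than twofold.

8. **Confirm the benches after screening the first batches.** Recalculate from their yield, because your gene or genotype may give less than the starting rate. Early reporter signal shows only delivery and cannot justify a trial date.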